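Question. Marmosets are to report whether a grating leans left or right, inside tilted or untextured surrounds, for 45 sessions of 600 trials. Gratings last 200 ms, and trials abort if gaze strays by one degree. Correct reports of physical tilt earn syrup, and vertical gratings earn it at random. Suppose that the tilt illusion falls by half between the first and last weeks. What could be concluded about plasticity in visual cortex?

Model answer. A change in where the animals look is the obvious concern, but the fixation requirement holds viewing nearly constant throughout.

More serious is that the quantity being measured costs the subject something. A learner that loses pay through a consistent bias can recover it by changing its rule for answering, with no change in its senses.

Here, a surround that makes gratings look more rightward causes unrewarded "right" reports on slightly leftward gratings, and few errors of the opposite kind. Random syrup at vertical leaves this imbalance intact, so saying "left" more readily in that surround pays. The illusion would appear to shrink, and a learned criterion could be credited to visual cortex. Such declines occur in monkey motion tasks. In marmosets judging tilt this is a suspicion, but it is enough to prevent any conclusion about sensory plasticity.

To test it, use fresh animals, since compensation already learned would pass for perception. Train them to unbiased performance with the untextured surround, and then interleave the tilted ones. Fit all conditions together after every trial, using informative priors, with one shared decision bias and a perceptual shift for each surround, fixed at zero for the untextured one. Reward "right" when the tilt exceeds the value that cancels that surround's estimated shift and "left" when it falls below, leaving the decision bias out. Then regress the final daily estimates on session number. If rewards caused the decline, these estimates should stay level.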